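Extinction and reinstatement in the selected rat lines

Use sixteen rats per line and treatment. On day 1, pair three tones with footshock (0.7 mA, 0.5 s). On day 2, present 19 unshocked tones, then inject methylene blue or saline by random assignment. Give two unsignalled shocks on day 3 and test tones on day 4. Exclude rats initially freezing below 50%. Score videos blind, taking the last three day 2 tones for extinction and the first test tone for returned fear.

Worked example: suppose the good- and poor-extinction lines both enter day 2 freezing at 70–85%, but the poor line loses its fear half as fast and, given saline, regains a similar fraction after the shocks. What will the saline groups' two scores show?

The extinction score reflects how much fear remains, whereas the test score reflects that remainder plus whatever returns. Both lines start well above the 50% cutoff, so exclusion should barely affect the comparison.

One risk is that 19 tones bring both lines to the floor, hiding their different rates. That would require even the slow line to extinguish almost completely in one session, which is unlikely for rats selected for poor extinction. Another is that the first test tone includes spontaneous recovery as well as reinstatement. This limits attribution to the shocks, but the score still measures returned fear.

As a rough illustration, let both lines start at 80% and decline exponentially. If freezing halves twice in the good line and once in the poor line, the last three tones average about 20% and 40%. If each then regains half of what it lost, the first test tone gives about 50% and 60%.

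The poor-extinction saline group should therefore freeze more on both scores, with both lines rebounding and the gap narrowing at test. The good line shows the larger rise in percentage points because it had more lost fear to regain, which does not imply greater proportional relapse.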